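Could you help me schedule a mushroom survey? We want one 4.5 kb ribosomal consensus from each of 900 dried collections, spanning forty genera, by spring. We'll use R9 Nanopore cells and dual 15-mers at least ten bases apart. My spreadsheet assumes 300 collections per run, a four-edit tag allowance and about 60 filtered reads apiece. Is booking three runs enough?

Your timetable depends on a yield that counts badly read addresses as successful deliveries. Spacing addresses widely protects them only while errors stay within bounds and the right stretch is being read. Beyond that, a forgiving search increases the count partly by delivering to the wrong recipient.

Some of your 60 reads may therefore belong to other genera, leaving you on schedule with inaccurate sequences. For similarly tagged plant amplicons, expect around 2% consensus error at four edits and 0.2% at two, with mixed reads the probable cause. I suspect fungi behave alike. Tightening could leave you only about 20 reads each, so three runs looks too few.

Make the first a smaller pilot, including vacant tag pairs and a few independently sequenced collections. Compare two, three and four edits, looking for a jump in the share of reads in vacant pairs or wrong genera. Subsample the reference collections to find the depth at which error stops dropping.

Until then, schedule on two edits at both ends, a floor of 30 reads and a target of at least 100. On your assumptions, that means about 60 collections per run, so provisionally book fifteen.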